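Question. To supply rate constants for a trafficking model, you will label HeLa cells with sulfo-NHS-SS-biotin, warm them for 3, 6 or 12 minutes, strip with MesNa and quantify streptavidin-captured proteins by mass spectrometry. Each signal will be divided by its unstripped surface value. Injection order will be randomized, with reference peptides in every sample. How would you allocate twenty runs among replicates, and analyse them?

Model answer. Instrument drift is the obvious concern, but randomization and reference peptides already deal with it.

Allocation depends more on the fact that a small transferred quantity is being read after wiping away its much larger source. An imperfect wipe adds to every replicate, so repetition makes the wrong answer more precise.

At these short times, most labeled protein is still outside. If 1% has entered and 1% of the outside label survives MesNa, apparent uptake doubles. The model would receive inflated rates, or acquire a rapid first phase that doesn't exist.

Whether surface remnants will pass for uptake on this scale must be settled locally, because labs obtain residuals from under 0.1% to about 2%, for unknown reasons. Before booking runs, use flow cytometry to measure three-minute uptake beside never-warmed, stripped cells.

If the two are comparable, treat all stripped samples with 25–50 µg/mL free streptavidin for 30 minutes at 0–4 °C, while membranes are intact. Verify that surface staining disappears and internal staining persists, then wash five times so that no free blocker reaches the lysate.

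Spend the twenty runs on four independent sets of five: the three times, an unstripped and unblocked surface sample, and a never-warmed control processed just like the timed samples. Within each set, subtract the control's peptide peak areas before forming ratios, and fit no rate to proteins barely above it.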